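Screening Bacillus cultures in buffered flasks is meant to find the best pH for making lipopeptides. Concentrated MES, the natural buffer for the acidic flasks, can lower the yield, possibly directly or through an impurity. Low pH then receives an undeservedly bad score.

Iodixanol is meant to make cell-laden collagen easier to see through. Stirred in before warming, it blocks the assembly of fibrils, and the gel never sets. The two share a pattern: a bulk ingredient added for one purpose can obstruct another process that the experiment depends on.

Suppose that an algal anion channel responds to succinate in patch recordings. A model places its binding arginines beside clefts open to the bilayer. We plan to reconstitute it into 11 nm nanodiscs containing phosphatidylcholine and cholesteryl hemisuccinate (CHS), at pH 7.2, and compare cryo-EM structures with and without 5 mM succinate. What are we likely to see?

The protein is again immersed in an unvaried support material, whose local abundance could let it interfere.

| Role | Culture | Gel | Channel |
|---|---|---|---|
| Helper | MES | Iodixanol | CHS |
| Process | Production | Fibril assembly | Ligand response |
| False verdict | Acidity is harmful | Collagen is faulty | Only voltage is missing |

The two structures may look misleadingly alike. In a malate-activated channel in detergent, CHS can insert its sterol into such clefts and lay its succinate group on the ligand sites, probably trapping pores plugged with lipid. Whether it does so in an algal channel in nanodiscs is unknown, but the accessible arginines make a check worthwhile.

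Prepare the channel without CHS in either purification or reconstitution, holding the rest constant. Collect data with and without succinate, and classify each set on the pore and clefts without applying symmetry. Compare lipid density and side chains rather than backbones alone. Ligand-dependent unplugging seen only without CHS would implicate the additive, while unchanged classes would make voltage the next thing to test.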